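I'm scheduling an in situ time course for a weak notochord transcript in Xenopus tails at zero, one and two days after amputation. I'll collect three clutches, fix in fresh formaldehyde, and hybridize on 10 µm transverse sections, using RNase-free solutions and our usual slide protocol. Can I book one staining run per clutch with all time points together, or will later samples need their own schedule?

Best answer: Most people would worry first about RNA degrading during collection, but fixation and RNase-free handling already address that.

The more interesting point is that you're comparing wounds before and after closure. When reagents must cross a covering that differs between groups, the better covered group reads falsely low. Whole-mount tails have this problem: epithelium seals the notochord within a day, so healed samples need longer digestion, washing and development.

That requires the covering to lie between the probe and the RNA. You section before hybridizing, so the blade exposes the notochord on every slide, whatever the state of the wound.

Book your three runs. Put all time points from a clutch through the usual slide protocol together, develop them for the same time, and treat the clutches as your biological replicates.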